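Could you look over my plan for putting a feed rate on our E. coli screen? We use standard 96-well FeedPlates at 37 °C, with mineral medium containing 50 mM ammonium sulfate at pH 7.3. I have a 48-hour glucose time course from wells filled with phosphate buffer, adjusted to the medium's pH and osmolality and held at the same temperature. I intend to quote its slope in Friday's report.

That slope would overstate your feed about twofold. Above roughly 20 mM, ammonium halves measurable glucose delivery from standard plates, and you have 100 mM. Matching pH and osmolality cannot reproduce this effect.

Repeat the time course in your complete medium without cells. Assay three separate wells per time point, correcting for evaporation by weighing. Fit glucose mass = rate × time + initial burst, excluding points above about 13 mg, and report that rate. Recalibrate if you change plates, since one high-release formulation barely responds to ammonium.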